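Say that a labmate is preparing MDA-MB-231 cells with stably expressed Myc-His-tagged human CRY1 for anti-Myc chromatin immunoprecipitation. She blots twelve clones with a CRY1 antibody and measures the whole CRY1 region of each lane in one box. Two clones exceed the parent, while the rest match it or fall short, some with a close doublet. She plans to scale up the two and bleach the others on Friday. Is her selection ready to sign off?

Not yet, because she may be about to bleach working lines. With this construct and host, total CRY1 protein can be below the parental amount while CRY1 mRNA is over tenfold higher and target genes are repressed. How often clones behave this way is unknown. Her single box also hides how much of each signal is the tagged protein that her anti-Myc antibody will capture.

She should keep the cultures and do the following.

1. Grow the candidates beside several empty-vector clones and the parent, all in one culture format. Growth in suspension can lower CRY1 by itself and would confuse the comparison.
2. Blot equal amounts of protein for CRY1 and normalize to actin. Measure the slower tagged band and the endogenous band separately, then add them. A weakened endogenous band is expected, and her doublets may well be these two forms.
3. For the first round, retain every clone with a tagged band, including the faint ones.
4. Measure mRNA of the direct target DBP in several independent tagged clones, covering high and low totals, and in the empty-vector clones. Repeat with fresh cultures. This step matters most, since it asks whether the transgene represses and guards against picking a clone that always had low clock output.
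5. Blot PER1, PER2 and BMAL1. In a working line, she should expect less of both PER proteins and more BMAL1.

She can then set DBP against total CRY1. If it falls only in clones with extra protein, her original choice stands. If the empty-vector clones vary as much as the tagged ones, she should try pools or inducible expression. If it falls reproducibly in clones without extra protein, she should stop requiring a signal above the parent and scale up the tagged clones with the most repeatable repression for chromatin preparation.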